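Dear colleague,

How would you discover that a cell was short of export machinery? You would give it plenty to export. Cells depleted of the protein SEC23A move a small cargo load almost normally, probably because a sister protein covers for it, and fall clearly behind only with a large one.

Yeast teach something similar. Strains that store just one kind of fat, steryl esters, look only mildly abnormal without the packaging protein seipin. Warming them exposes the defect, probably partly by giving them more to store. What a component is worth shows when it has work to do.

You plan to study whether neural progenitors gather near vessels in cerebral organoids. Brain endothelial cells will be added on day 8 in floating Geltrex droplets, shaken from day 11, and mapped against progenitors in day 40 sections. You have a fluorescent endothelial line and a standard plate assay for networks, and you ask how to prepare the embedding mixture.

Your gel's heavy load comes during collection and shaking, and the plate assay imposes neither. It would steer you to around 40%, and broken droplets would cost you specimens before you mapped anything.

Load is not the whole story, however, for you also need the tissue. Think of the droplet as packaging that wears away, leaving the endothelial cells on the organoid, where they connect and grow inward. Their reluctance to connect in 80% gel alone is therefore no reason to reject it.

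Begin there, since even 60% is easily broken. For each organoid, combine 20 µL of cold Geltrex with 50,000 cells in 5 µL. Thresholds may vary by lot, so confirm intact droplets and ingrowth in a small shaken batch first.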